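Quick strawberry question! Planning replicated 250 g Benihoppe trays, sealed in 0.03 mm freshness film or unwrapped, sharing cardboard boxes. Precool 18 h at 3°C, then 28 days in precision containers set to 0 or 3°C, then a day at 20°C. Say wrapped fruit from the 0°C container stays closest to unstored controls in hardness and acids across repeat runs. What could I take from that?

Strawberries keep respiring after harvest, using up acids and sugars, while water loss and cell wall breakdown change their texture. Cooling slows the metabolism, and film holds in moisture and may shift oxygen and carbon dioxide enough to slow it further.

Respiration also makes heat, so I wondered whether boxed, wrapped fruit would really sit near the set temperature. At 0–3°C, though, a 250 g tray produces only roughly 10–20 milliwatts. That should warm it by around a tenth of a degree, perhaps a few tenths inside a box, which is small against your 3°C gap. The 18 hours of precooling removes the field heat, such thin film adds little insulation, and wrapped and unwrapped trays share the same boxes. Your temperature and wrapping comparisons both stand.

So you could take the result at face value: of the four treatments, film plus 0°C best preserves hardness and acids in Benihoppe over 28 days, and the advantage survives a day at 20°C. Compare wrapped with unwrapped at each temperature to get the film's contribution, and 0 with 3°C within each packaging type to get the effect of cooling. Use trays as the replicates for wrapping and independent container runs for temperature, and test the interaction if you want to say that film helps more at one temperature. For keeping those two qualities close to fresh, I'd recommend wrapping and storing at 0°C.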